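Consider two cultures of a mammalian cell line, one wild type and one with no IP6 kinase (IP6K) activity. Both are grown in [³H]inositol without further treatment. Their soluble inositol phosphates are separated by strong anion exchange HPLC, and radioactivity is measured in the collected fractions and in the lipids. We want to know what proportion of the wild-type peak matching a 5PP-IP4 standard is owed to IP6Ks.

A scintillation counter cannot distinguish compounds within a fraction. After division by lipid counts, the wild-type peak is therefore W = P + C, where P is the IP6K product and C is any co-eluting material. Reading W as pure 5PP-IP4 overstates it by C.

Removing the kinases eliminates P. If C stays constant, the knockout peak is K = C. Defining R = K/W gives P/W = 1 − R. A small but nonzero R thus means a largely IP6K-dependent peak over an unidentified remnant, which is possible in untreated cells despite rapid pyrophosphate turnover. If C grows in the knockout, the formula understates the share.

Now suppose the window also captures the preceding I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, which has size N in wild type and gains D in the knockout. The apparent share becomes (P − D)/(W + N). The numerator shrinks while the denominator grows, so a substantial loss can disappear. Hence the two peaks must be located with standards, collected in fine fractions, and integrated individually.

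Evidence across cell types and gradients is lacking, so determine R for each system.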